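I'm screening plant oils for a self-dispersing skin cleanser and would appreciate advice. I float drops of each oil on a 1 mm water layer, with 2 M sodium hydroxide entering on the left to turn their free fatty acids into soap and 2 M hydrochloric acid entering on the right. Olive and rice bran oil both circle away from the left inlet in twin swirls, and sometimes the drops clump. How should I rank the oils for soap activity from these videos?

Most people would rank them by swirl speed, assuming that soap pulls the surface along. However, feeds this strong can create twin swirls with no soap present, possibly because their densities differ. First film drops of a non-saponifiable oil, such as mineral oil, with identical feeds, pump rates and depth. Then compare each plant oil with that blank twice, once for circulation pattern and speed and once for clumping. Swirls shared with the blank do not demonstrate soap activity. Clumping may depend on soap even when the feeds supply most of the motion.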